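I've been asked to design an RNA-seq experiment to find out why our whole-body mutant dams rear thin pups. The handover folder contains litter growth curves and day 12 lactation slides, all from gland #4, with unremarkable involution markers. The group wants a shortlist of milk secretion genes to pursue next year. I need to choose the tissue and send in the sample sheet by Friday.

Chasing secretion genes assumes the glands haven't regressed, and I only have evidence for #4. Thoracic #3 can involute while #4 markers stay normal, so I could sequence the spared tissue and miss why the pups are thin. That pattern rests on one line, so I'll check ours directly. I'll collect both positions from every dam and compare each with its control counterpart, looking for fewer alveoli, higher pSTAT3 and cleaved caspase-3, and lower pSTAT5. The sheet will list #3 and #4 as separate primary samples, and sequencing will wait for that histology.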